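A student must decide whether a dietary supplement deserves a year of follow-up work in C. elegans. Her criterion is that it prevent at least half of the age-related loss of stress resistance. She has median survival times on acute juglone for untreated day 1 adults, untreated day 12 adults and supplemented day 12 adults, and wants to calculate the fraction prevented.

**1. Can she calculate it from these groups?**

She cannot, because she has not established the loss. Juglone resistance can crest around day 3, and day 1 survival can lie below day 12 survival. Using day 1 could make her denominator negative, so that a helpful supplement scores as harmful.

**2. What should she measure and calculate?**

She should assay both diets on days 1, 3, 5, 8 and 12, staggering cohorts onto one fresh plate batch. If P is the untreated peak median, and U and S are the untreated and supplemented day 12 medians, the fraction of the gap closed is (S − U)/(P − U). The full curves show whether the supplement slows decline or lifts survival at every age. Findings on early adulthood are mixed across laboratories, so she must locate P herself.

**3. What should she check before committing?**

She should repeat the comparison with paraquat and heat, finding a separate peak for each. Survival depends on both the dose absorbed and the animal's defenses. Age differences in juglone uptake are untested, and early gains may be real protection. Heat helps because it requires no uptake.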